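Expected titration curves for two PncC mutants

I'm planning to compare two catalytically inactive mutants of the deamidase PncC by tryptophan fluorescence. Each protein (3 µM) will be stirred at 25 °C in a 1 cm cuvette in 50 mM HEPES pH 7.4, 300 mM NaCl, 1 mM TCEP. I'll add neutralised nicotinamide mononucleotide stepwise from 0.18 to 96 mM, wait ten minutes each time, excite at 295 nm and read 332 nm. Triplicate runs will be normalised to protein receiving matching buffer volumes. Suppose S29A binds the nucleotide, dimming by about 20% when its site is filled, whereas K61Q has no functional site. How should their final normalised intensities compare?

Your signal depends on how much 295 nm light reaches the tryptophans and how efficiently they then emit. Binding can change that efficiency, but at 96 mM you have about 32,000 NMN molecules per protein, so the free nucleotide matters too. Your buffer control corrects for dilution and bleaching, but not for anything NMN does.

The first concern is absorption of the excitation light. NMN peaks near 266 nm and has only a weak tail at 295 nm, but an absorbance of just 0.2 across your cuvette dims its centre by about 20%, matching your whole binding signal. At 96 mM, that requires an extinction coefficient of only about 2 per molar per centimetre, which the tail very likely exceeds. An illustrative value of 10 would remove about two thirds of the signal from either protein.

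The second is that NMN's pyridinium ring can quench accessible tryptophans on contact. A Stern–Volmer constant of only 2.6 per molar would also give a 20% loss, which is quite plausible unless the tryptophans are well buried. Both effects produce smooth downward curves that flatten out, so a protein with no site could yield a convincing apparent dissociation constant.

I would therefore expect both mutants to dim heavily, probably to well below half and possibly close to background, rather than finishing at 0.8 and 1.0. If their nonspecific losses match, S29A will be about 0.8 times K61Q, for example 0.24 against 0.30, and that gap could disappear into background with stronger absorption. Measure the absorbance of your NMN solutions at 295 and 332 nm first, use a shorter path, and correct for the remaining inner filter effect. Then use K61Q as the nonspecific baseline and look for a saturating fall in the S29A/K61Q ratio, stopping at the lowest NMN concentration that establishes the plateau.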